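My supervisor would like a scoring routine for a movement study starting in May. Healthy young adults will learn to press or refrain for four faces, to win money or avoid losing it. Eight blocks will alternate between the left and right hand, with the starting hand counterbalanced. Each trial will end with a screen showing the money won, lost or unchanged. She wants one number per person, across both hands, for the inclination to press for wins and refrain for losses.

The number she wants is the Pavlovian bias score. Alternating blocks make me pause, because I remember a design where combining them misleads. When healthy young adults learn face cues and feedback is switched off in every other block, the measured bias is around 40% larger in the blocks without it. A session total then hides the difference.

Is feedback ever switched off here? It isn't. What alternates is the hand, and the outcome screen follows every trial. Even a screen saying that the money is unchanged tells the participant what came of the choice. So there are no trials without feedback to mix into the total, and the ordinary score fits her question.

For each person, I'll take the proportion correct in each of the four conditions over all eight blocks. Then I'll compute (press-to-win − press-to-avoid) + (refrain-to-avoid − refrain-to-win). A positive value means more pressing for win faces than for loss faces. I'll send her that one score per participant, along with the usual plot of the four accuracies.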